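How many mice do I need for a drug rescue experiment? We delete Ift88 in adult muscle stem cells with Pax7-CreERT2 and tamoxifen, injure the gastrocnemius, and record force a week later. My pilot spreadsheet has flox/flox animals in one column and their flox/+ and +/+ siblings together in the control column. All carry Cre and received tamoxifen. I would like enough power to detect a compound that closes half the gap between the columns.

**Best answer:** Recalculate that gap first, using only the +/+ siblings as controls. Losing one Ift88 copy in these cells can reduce both ciliation and regeneration, so your flox/+ mice probably drag the control mean down. Your rescue target would then be too small, and your animal estimate too large.

Set d to half the difference between the +/+ and flox/flox means, with force normalized to each mouse's baseline. Use about 16(SD/d)² mice per arm for 80% power at 5% significance. Evidence on the heterozygote deficit is limited, so plot those animals separately to gauge it.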